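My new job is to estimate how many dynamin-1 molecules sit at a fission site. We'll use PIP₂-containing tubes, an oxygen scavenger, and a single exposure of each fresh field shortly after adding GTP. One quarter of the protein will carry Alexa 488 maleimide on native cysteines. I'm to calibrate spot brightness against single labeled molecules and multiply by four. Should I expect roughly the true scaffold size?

Bleaching is the usual objection to counting by brightness, but one exposure per field leaves little opportunity for it.

The multiplication bothers me more, because it assumes that marked subunits enter a structure in the proportion I pipetted. If marking weakens them, intact subunits can build the structure largely by themselves. It still functions, so nothing warns me.

Unlabeled dynamin would then make most of each collar, the labeled share would be below a quarter, and my count would come out low. I'd be claiming that fission takes fewer molecules than it does.

For dynamin-1 this is only a suspicion. It comes from the related Drp1, where this dye chemistry can wipe out lipid-stimulated GTPase activity and sometimes membrane binding, though results vary between labs. GFP also impairs Drp1 at either end, so I can't simply assume a fusion would be safe.

Before counting, I'll assay the labeled stock with nothing mixed in, beside wild type. I'll start from 1 µM protein and 1 mM GTP, with and without liposomes of our tube composition, and compare both the absolute rates and their ratio. A stimulation ratio near one disqualifies the probe. It must also remain on tubes after ten minutes' incubation and a wash. If it fails, I'll put BODIPY-FL iodoacetamide and both mEGFP fusions through the same tests, check for aggregation, and confirm that the winner's mixture cuts like unlabeled dynamin at matched radii.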